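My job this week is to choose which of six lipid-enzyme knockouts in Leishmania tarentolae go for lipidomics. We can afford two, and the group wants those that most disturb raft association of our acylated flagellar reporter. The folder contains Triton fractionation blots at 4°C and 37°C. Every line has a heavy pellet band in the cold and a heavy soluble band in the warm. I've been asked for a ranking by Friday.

If I rank from this folder, I may spend the budget on noise. Every line is at the ceiling in the cold and the floor in the warm, so a badly weakened mutant could pass for normal. The shortlist needs a new extraction partway between.

I'll try wild type at several temperatures around 20°C and take the one where reporter first creeps into the supernatant. There's too little evidence behind 20°C to skip that pilot. After that, every line gets the same block setting, temperature-matched 1% Triton and 10-minute incubation. I'll separate fractions with 5 minutes at 1,000 × g, then clear the supernatants for 10 minutes at 17,000 × g at that same temperature.

With equivalent loading and three biological replicates, I can rank by pellet signal over soluble signal, lowest first, and test each against wild type with Welch's t-test, allowing for six comparisons. Cytosolic GFP will flag incomplete lysis.

Before shipping, I'll confirm the reporter still reaches the membrane. I should also warn everyone that poor acylation or altered anchoring proteins could produce a hit.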